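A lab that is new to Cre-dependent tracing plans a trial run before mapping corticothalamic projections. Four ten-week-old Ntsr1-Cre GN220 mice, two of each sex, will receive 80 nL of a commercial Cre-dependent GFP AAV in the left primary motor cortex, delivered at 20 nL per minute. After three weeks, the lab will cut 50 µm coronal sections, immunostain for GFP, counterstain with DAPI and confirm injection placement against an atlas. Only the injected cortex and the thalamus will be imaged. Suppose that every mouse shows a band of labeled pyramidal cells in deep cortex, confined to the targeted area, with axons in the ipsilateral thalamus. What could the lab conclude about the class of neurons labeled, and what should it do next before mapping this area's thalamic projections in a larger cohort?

Your expected reading would be layer 6 corticothalamic neurons, which Ntsr1-Cre GN220 labels selectively. The main alternative is layer 5 pyramidal tract neurons, which are also deep, pyramidal and connected to the ipsilateral thalamus. Their distinguishing axons continue to the brainstem, which you will not image. Still, the line's established specificity argues against them, and DAPI lets you locate the band relative to layer 5 and the white matter.

Could the virus bypass that specificity? Cre-dependent preparations can contain a few already recombined genomes or express weakly without Cre. Immunostaining amplifies this faint signal while bright cells saturate, so stronger staining can reduce apparent selectivity. However, leak should scatter cells across the layers reached by the injection. A consistent deep band argues against it, although a small, deep 80 nL injection could itself restrict labeling. Confinement to the targeted area therefore demonstrates placement better than Cre dependence.

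Retrograde labeling of thalamic neurons is unlikely to explain the result, since you describe axons there rather than cell bodies. Substantial injection damage is also unlikely at this volume and rate, and three weeks is adequate for axonal filling.

You could conclude, with fairly high confidence, that the labeled cells are predominantly layer 6 corticothalamic neurons, an identification resting on the known line together with matching anatomy. The remaining risk is that your untested virus also labels some layer 5 cells, whose terminals could add misleading targets to a thalamic map. Before scaling up, inject a couple of Cre-negative littermates using the same lot, dose, depth, staining and imaging settings. I expect them to be essentially blank, in which case you can proceed to the larger cohort with the same protocol.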